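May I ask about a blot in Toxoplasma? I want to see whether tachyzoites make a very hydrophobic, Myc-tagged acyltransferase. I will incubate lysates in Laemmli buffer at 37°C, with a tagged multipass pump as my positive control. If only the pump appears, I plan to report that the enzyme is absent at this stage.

That report could mistake a preparation failure for absence. In Plasmodium, a very hydrophobic protein can be blank at 37°C yet detectable after room-temperature incubation, despite other multipass proteins blotting well. The basis is one protein's behaviour in routine work, so in Toxoplasma treat temperature as an open suspect.

If the enzyme is missing, divide fresh, DNase-treated lysate containing protease inhibitors. Incubate in Laemmli buffer for 45 minutes at each temperature, and blot equal amounts together beside untagged lysate. Two blanks call for transfer, construct and immunofluorescence checks. If the unwarmed half repeatedly wins, adopt room temperature and report the enzyme as present.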